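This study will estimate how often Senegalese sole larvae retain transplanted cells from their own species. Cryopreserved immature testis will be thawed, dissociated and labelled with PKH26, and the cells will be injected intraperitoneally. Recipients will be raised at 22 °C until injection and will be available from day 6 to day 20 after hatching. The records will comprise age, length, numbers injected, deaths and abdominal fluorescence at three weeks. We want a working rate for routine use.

**Recipients.** The primary estimate will come from larvae injected at the onset of metamorphosis, about 10 days after hatching and 5.2 mm long. Stage will be confirmed before each session. We will not start with the youngest injectable fish, since injection on day 6 reduces incorporation by more than half, as does injection on day 16 or 20. An average over all available ages would therefore understate what a well-timed procedure achieves. Any larvae injected at other stages will be reported separately.

**Scoring.** Recipients and uninjected siblings will be reared at 20 °C for three weeks and fixed in Carnoy's solution to avoid fixative autofluorescence. The siblings will define background signal.

**Calculation.** The rate will be the number with abdominal label divided by the number injected, given for each cell preparation and overall. Survival will be a separate outcome and is expected to resemble that of the siblings. The rate will be described as label retention, as fluorescence alone does not demonstrate entry into the gonad.

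**Numbers.** We expect roughly one positive in four, and will inject five larvae at onset for each positive required.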